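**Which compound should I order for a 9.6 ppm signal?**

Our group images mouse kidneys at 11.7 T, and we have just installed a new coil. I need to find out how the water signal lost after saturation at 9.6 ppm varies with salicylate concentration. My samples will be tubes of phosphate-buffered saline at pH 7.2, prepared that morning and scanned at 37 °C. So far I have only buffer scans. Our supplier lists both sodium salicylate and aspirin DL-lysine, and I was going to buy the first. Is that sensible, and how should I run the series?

**Best answer**

Yes, buy sodium salicylate.

The choice needs more thought when you inject a mouse. There, blood and liver esterases turn aspirin into salicylate within minutes, and aspirin DL-lysine can give stronger kidney contrast than salicylate itself, possibly through better delivery. Your samples, however, are tubes of buffer. They contain no esterases, and nothing has to travel to an organ. Fresh aspirin lacks the phenolic proton responsible for this chemical exchange saturation transfer (CEST) signal, so it would give little contrast, drifting upward as it slowly hydrolyzed. With sodium salicylate, the concentration you prepare is the concentration you detect.

Run an ordinary calibration.

1. Make a 100 mM stock, which is 16.0 mg/mL, in your buffer. Dilute it to 5, 10, 20 and 40 mM, and keep a buffer blank.
2. Bring every tube to pH 7.2 and let it equilibrate at 37 °C, because proton exchange depends on both pH and temperature.
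3. Shim and collect a B0 map to confirm that saturation lands at the intended frequency. Since the coil is new, map B1 too.
4. Saturate at 6 µT for 3 seconds, with a 10-second repetition time. Acquire images at ±9.6 ppm, adding neighboring offsets if you need B0 correction, and take an unsaturated reference, M0.
5. For each tube, calculate ST = 1 − Mz(+9.6 ppm)/M0, where Mz is the saturated signal. Subtract the blank's ST.
6. Average several repeats and plot the result against concentration. Expect a nearly straight line at low concentrations that flattens at higher ones.

You do not need to wait for a peak, since the contents of the tubes are constant. The curve will describe your coil and buffer, but it will not directly give tissue concentrations, because relaxation and background saturation differ in a kidney.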